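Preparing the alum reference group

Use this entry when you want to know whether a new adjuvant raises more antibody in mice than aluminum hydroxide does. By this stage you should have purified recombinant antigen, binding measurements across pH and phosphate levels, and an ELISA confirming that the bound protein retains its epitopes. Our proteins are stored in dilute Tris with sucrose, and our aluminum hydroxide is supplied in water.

1. Formulate to final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. Simply combining our stocks leaves little salt, which can weaken alum and favor its competitor.
2. Measure binding and epitopes again, since salt releases or precipitates some proteins.
3. Immunize with each candidate buffer at three antigen doses spanning a hundredfold, keeping aluminum constant. Include a salt-free version where possible, because the effect is not established across antigens.
4. Select the reference by antibody response, because equally well adsorbed preparations can differ greatly in potency.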